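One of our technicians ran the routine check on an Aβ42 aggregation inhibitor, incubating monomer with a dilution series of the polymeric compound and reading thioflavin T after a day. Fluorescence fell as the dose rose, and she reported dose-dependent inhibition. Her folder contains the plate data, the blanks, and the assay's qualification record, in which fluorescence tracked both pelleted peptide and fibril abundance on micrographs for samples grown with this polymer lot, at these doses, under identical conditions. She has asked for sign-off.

Her interpretation is sound. Low fluorescence is ambiguous when an untested additive might keep dye away from fibrils. Aβ42 monomer incubated with non-ionic amphipol, for instance, can produce many fibrils and little signal, possibly because the polymer coats them. Here, the qualification record shows that the signal follows the amount of fibril in this very mixture. It covers fibrils grown in the polymer's presence and spans her doses, so no new imaging is needed and the review can follow the ordinary steps.

1. Subtract from each well the blank containing buffer, dye, and the matching polymer concentration. This removes background that has nothing to do with the peptide.

2. Confirm that the untreated control reached its usual range without saturating the detector. Every other value is expressed relative to this control, so a failed one would distort the whole series.

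3. Inspect the replicate wells for bubbles, evaporation, or pipetting errors. Exclude a well only under the lab's existing rules, and record the reason.

4. Calculate percent inhibition at each dose as 100 × (1 − corrected treated signal / corrected control signal). Average the wells within a run, and use independent peptide preparations to estimate uncertainty, since aggregation varies between batches.

5. Plot inhibition against the logarithm of polymer concentration. If the doses define both ends of the response, fit a sigmoidal curve and report the concentration giving half-maximal inhibition. Otherwise, report the individual values.

6. State the peptide concentration, buffer, temperature, and incubation time, and cite the qualification record. A single endpoint shows that less fibril was present at that time, so the wording should not imply permanent protection.

If those routine checks pass, sign off the result as dose-dependent inhibition of fibril formation. She can continue using the plate assay by itself for this polymer under these conditions.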